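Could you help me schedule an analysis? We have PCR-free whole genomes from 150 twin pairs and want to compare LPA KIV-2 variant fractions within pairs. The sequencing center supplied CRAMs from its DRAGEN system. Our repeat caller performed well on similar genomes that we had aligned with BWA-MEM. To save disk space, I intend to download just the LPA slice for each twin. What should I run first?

Each slice contains whatever DRAGEN assigned to LPA when choosing among nearly identical sequences. Realigning it to one unit cannot recover missing reads, and intruders become false variants, so your BWA accuracy may not transfer.

Download the complete CRAMs and their reference first. Group all reads by name, convert them to paired FASTQ, and remap to the whole genome with your validated BWA version, options, and reference. Then extract. The effect on your genomes is unknown, so process several both ways, and skip remapping the rest only if their calls match.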